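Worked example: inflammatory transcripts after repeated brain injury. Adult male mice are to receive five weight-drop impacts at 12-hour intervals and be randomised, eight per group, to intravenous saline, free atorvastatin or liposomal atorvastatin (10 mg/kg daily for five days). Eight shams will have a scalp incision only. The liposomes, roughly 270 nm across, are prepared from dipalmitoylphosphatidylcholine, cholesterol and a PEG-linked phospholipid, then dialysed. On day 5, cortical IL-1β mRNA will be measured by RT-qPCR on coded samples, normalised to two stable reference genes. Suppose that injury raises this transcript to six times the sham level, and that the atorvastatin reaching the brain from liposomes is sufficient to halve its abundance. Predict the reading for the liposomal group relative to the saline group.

A 25 g mouse receives 0.25 mg of atorvastatin daily, carried in roughly 2.5–5 mg of lipid if loading is 5–10%. Dialysis could remove some drug, and the liver and spleen will take up many of the 270 nm particles, perhaps faster by the last doses as anti-PEG IgM appears. These losses affect delivery, however, and the amount arriving is already stipulated to halve the transcript.

Timing could matter because IL-1β mRNA turns over within hours, whereas the impacts span 48 hours and sampling comes two to three days later. With a sixfold elevation at sampling, though, there is ample signal left to suppress, and half of it remains well above the sham level.

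The carrier might also alter inflammation, which the saline group would not reveal. To erase the effect it would have to double cortical IL-1β mRNA, which is unlikely for a few milligrams of these fairly inert lipids. Empty liposomes would help assign the effect to the drug, but their absence does not change the prediction.

The liposomal group should read about 0.5 times the saline group, or three times sham. At near-ideal amplification efficiency, that is a normalised threshold cycle about one cycle later than saline.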